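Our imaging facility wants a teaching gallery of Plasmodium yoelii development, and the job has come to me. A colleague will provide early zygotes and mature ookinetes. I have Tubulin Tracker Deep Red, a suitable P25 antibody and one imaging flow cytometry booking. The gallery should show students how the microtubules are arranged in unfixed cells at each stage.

Simply adding dye could leave my ookinete panel blank. In P. berghei, it labels 4-hour zygotes but barely labels intact 24-hour ookinetes, apparently because entry is blocked. That evidence is slight, results elsewhere are mixed, and P. yoelii needs its own test.

I will therefore divide the ookinetes in two. One half gets 250 µg/mL lysophosphatidylcholine for 2 minutes, followed by a wash. The other half stays untreated, as do the zygotes. Everything then gets the tracker at 1:2000 with the antibody for 45 minutes at room temperature. After filtering, I will acquire and choose cells by P25 and outline alone.

If peripheral fluorescence appears only in the treated half, I will keep the treatment. If untreated ookinetes label well, I can drop it. If neither does, I will adjust dose and timing while watching cell shape, and check the array by fixed-cell immunofluorescence.

I expect partial labeling at best, so my captions will give the labeled fraction and explain that brightness does not measure polymer. I will call treated cells unfixed, since their viability is unverified.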